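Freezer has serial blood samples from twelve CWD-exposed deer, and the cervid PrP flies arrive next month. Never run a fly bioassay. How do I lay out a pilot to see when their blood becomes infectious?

I'd start with three deer at four time points, using climbing and survival as the readouts. Infected blood can impair PrP flies while their heads stay RT-QuIC negative. Choose animals with confirmed CWD and test a pre-exposure bleed, two intermediate bleeds and the last one. That shows whether the assay works before you spend the early samples, which give weaker effects.

Use plasma or whole blood throughout, with these controls:

- Feed CWD brain at a few tenfold dilutions, starting at 1%, to check sensitivity. RT-QuIC on heads suits these flies.
- Feed buffer, normal brain and unexposed deer blood, matching fraction, anticoagulant and storage, to establish background.
- Use known infected blood as the positive control. Spiked blood won't substitute.
- Give every sample to flies with the same driver but no PrP, to reveal nonspecific toxicity.

For the run itself:

- Allow about a month to expand the stocks, and ask the supplier whether expression needs a driver cross.
- Set up three vials per sample and genotype at 25 °C. Add 250 µl of sample, diluted 1:100 in buffered saline, to food containing third-instar larvae.
- Move newly emerged adults to clean food, keeping 15 age-matched, mated females per vial. Change food and count deaths three times weekly.
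- Test climbing blind at least weekly. At a fixed time after tapping down, score (N + top − bottom)/(2N), where N is all flies and top and bottom are counts in fixed zones.
- Fit one slope against age per vial, your replicate. Compare survival by log-rank test.

A presumptive positive declines significantly faster than with uninfected blood, in PrP flies only. Earlier death supports it. No cutoff is validated and the toxicity isn't proven to be prions, so fix your rule on known samples, check it on a separate blinded set, and confirm infection independently in each deer.

If brain works but late plasma doesn't, try whole blood or buffy coat if you have it. Otherwise, move on to all twelve deer, testing between each animal's last negative and first positive bleed. Report onset as that interval, since it reflects when the effect becomes detectable.

Allow three to four months, and get containment approval now. Aliquot the blood at first thaw, and rehearse climbing tests with uninfected flies.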